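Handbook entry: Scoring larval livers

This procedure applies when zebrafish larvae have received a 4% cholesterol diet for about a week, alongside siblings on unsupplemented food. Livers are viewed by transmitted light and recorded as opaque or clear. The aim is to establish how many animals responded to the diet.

1. Transfer both groups to food-free water after their final meal, because leftovers allow continued feeding.
2. Withhold food for about 48 hours before scoring. Opacity builds during this period, so scoring immediately or after one day misses many responders.
3. Image at fixed settings so that darkness is comparable.
4. Confirm that equally fasted controls remain clear, because starvation alone can cause steatosis.
5. For each new stock, follow individuals at 0, 24 and 48 hours, because evidence for the timing is limited.
6. Record the fast's length, since it affects the count.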